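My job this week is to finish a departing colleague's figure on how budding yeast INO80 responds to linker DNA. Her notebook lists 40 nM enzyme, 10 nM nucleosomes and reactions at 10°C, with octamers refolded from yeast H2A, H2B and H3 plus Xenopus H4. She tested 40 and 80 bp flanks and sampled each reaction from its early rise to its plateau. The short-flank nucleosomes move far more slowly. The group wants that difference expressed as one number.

Before fitting, I want to know what the octamers were. Trouble comes when this yeast enzyme is given vertebrate H2A, H2B and H3. Sliding then drops by more than an order of magnitude, and the preference for long flanks survives, so these curves alone would never warn me.

Her notebook settles it, because those three histones were all from yeast. The only frog protein is H4, an accepted stand-in for INO80 that shifts rates by no more than a factor of two. The substrate is suitable, and I can use her data as they stand.

For each flank I will fit fraction remodeled against time using y = p + (y0 − p)exp(−kt). Here y0 is where the curve begins, p is where it levels off, and k is the rate constant. After inspecting the residuals, I will divide k at 80 bp by k at 40 bp and attach the uncertainty. That ratio goes into the figure as ordinary flank-length dependence, with her reaction conditions in the legend.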